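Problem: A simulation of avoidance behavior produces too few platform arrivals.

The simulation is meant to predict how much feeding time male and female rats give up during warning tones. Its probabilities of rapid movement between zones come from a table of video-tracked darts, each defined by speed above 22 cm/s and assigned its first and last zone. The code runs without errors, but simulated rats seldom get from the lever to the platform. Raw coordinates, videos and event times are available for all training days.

Likely cause: The table treats threshold crossings as origins and destinations. A dart lasting a third of a second near this cutoff covers roughly 7 cm, and may be just the quickest part of a much longer trip. Real crossings then enter the simulation as movements within one zone. Repair these inputs before tuning other parameters.

Remedy:

1. Join fragments of one movement, such as those separated by less than 0.8 s. Keep these bouts for dart rates, speeds and durations.

2. Retrieve the coordinates from 1 s before each bout until 1 s after it. This is the essential correction. Color the lead-in, bout and follow-through differently to see what the table omitted.

3. Classify the bout and the longer path separately as platform, lever, both or neither. Store the order of visits too, because "both" cannot distinguish reaching safety from returning to food.

4. Check the margin against video and the time that dart-aligned speed takes to settle to baseline. Repeat with half and double the margin, and flag paths overlapping shocks or other darts so that no trip is counted twice.

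5. Score non-dart windows of equal length from the same rat, cue period and starting zone. These show how many crossings a window that long picks up anyway.

6. Under each classification, fit log[P(category)/P(neither)] = sex × day + rat-specific intercept and day slope. Work with predicted probabilities, because a rare reference category can make coefficients misleading.

7. Rebuild the movement probabilities from the longer paths, split by direction, and rerun the simulation.

Verification: There is no established correction factor for the missed trips, so compare simulated arrivals with those on your videos. Report results from both sets of inputs. A sex difference that disappears with the longer paths may reflect where rats move fastest along a shared route.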